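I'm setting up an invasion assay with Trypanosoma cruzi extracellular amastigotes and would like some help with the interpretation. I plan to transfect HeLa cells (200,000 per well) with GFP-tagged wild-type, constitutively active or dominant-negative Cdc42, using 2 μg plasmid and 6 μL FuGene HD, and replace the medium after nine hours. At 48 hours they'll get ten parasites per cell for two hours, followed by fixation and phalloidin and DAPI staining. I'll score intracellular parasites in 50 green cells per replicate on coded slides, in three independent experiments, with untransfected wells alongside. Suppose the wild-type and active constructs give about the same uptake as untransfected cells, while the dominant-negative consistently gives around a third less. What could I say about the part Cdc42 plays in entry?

I picture a HeLa cell taking up transfection complexes for nine hours, then spending 39 hours in fresh medium, recovering and accumulating GFP-tagged protein. Could that experience alone impair uptake? It would need to cost a third of entry, yet cells receiving the wild-type and active constructs go through the same treatment and match untransfected cells. With comparable green intensities, I can dismiss the reagent and GFP as the explanation.

Meanwhile, the dominant-negative cell spends a day or more with its Cdc42 exchange factors tied up. When an amastigote lands, it is still inhibited and should be slower to build an actin cup. I wonder whether it might simply be sick or shrunken by then, but losing a third of its capacity that way should show in the phalloidin and DAPI images. If it remains spread with a normal nucleus, that is unlikely. Some exchange factors also serve Rac1, so part of the inhibition could spill over. That limits how exclusively I can name Cdc42, and knockdown would settle it.

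I would say that Cdc42 signalling contributes to efficient amastigote entry, since interfering with its activation reduces two-hour uptake by about a third. The lack of a gain with wild-type or active protein fits endogenous Cdc42 already being sufficient. I would not call it essential or assign it exactly a third of entry, because inhibition may be incomplete and other actin pathways can carry the remainder.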